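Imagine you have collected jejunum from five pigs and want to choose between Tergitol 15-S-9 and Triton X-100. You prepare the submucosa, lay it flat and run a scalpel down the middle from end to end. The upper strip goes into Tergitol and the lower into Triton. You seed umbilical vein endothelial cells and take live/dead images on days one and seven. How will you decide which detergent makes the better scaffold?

Go back to the moment before you cut. Part of that sheet was smooth, and the part beside it was wrinkled. Your scalpel may have sorted them into different jars.

Why care? By day seven, smooth tissue can be ahead by something like forty viability points, which can exceed the detergent effect. Put the better detergent on wrinkled tissue and it can lose. Residual DNA, collagen and histology may give you no warning, and we don't yet know the mechanism. Your images therefore cannot pick a winner.

So start again. Photograph the two regions, cut between them, and randomly share each between the detergents. Every pig now supplies four combinations. Use the day-seven counts, since day one can point the wrong way. Take Tergitol minus Triton in smooth tissue, then in wrinkled tissue, pig by pig. Give each mean a confidence interval, with five as your sample size, and merge them only if they agree.

This rests on limited evidence, so measure your own regional gap with detergent held constant.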